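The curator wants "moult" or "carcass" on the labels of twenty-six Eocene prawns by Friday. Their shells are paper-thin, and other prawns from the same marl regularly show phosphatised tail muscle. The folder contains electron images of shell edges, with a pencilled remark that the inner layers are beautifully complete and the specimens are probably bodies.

I cannot copy that "probably". It rests on lobsters, and prawns this thin can moult with their delicate inner layers intact. Nobody knows how frequently, so those images leave every label undecided.

Muscle is expected in this marl, so I will look for it under white and ultraviolet light. Finding it earns a carcass label. A moult label requires good exposure and no muscle, with several spot spectra matching local cuticle alone. I will feel surer where only the carapace has gone, assuming still water and prompt covering are demonstrated.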